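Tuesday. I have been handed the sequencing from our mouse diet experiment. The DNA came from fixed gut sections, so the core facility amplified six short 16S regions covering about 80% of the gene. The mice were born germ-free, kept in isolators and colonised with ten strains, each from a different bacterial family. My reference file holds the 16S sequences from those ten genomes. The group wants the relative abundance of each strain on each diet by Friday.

Can I put a single strain name on each read? That would be doubtful if I were searching something like unclustered Greengenes. There, many entries have a near twin that differs only in the unsequenced part, and even six regions leave only about 40% of them unique. I would have to count the distinguishable entries and report the rest as groups.

But that trouble needs near twins among the candidates. These animals carry ten known strains from ten families, and those are all my reference contains. Sequences so far apart differ at many positions within the variable regions we read. Slightly different gene copies within a genome do not matter either, because they add to the same strain's total. Ordinary assignment is right, and I have no reason to discount the number of strains I can identify.

So the job goes like this.

1. I will filter the reads for quality, sort them into regions by primer, and trim the primers off.
2. I will extract the corresponding stretches from the ten references and note any region that a strain is not expected to amplify, so that a missing product is not read as a missing organism.
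3. I will match the reads to those stretches and fit one abundance vector per sample across all six regions by maximum likelihood.
4. I will look at the extraction blanks and at any abundant unmatched reads, as I always do for contamination.
5. I will combine gene copies by strain, divide by each genome's 16S copy number, and rescale each sample to sum to one.
6. I will compare the diets, allowing for mice that shared a cage or isolator.

Friday's table will have ten rows, each with one strain name, along with the usual remark that extraction and PCR efficiency can skew proportions.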